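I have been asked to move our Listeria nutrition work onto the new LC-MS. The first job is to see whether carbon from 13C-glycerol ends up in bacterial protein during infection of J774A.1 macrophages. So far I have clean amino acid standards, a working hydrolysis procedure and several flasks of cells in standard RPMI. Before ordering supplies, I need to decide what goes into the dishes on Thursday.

My first concern is the RPMI, which contains 11 mM glucose. Even 2.5 mM can leave both host and bacteria unlabelled in healthy cultures, and changing instruments cannot recover label that never arrived. I will grow the cells with glucose, then wash at infection and switch to glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Later changes must stay glucose-free. Long withdrawal harms these cells, so I will harvest at about six hours. Evidence for the effect is limited, so I will include a dish with both tracer and glucose.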